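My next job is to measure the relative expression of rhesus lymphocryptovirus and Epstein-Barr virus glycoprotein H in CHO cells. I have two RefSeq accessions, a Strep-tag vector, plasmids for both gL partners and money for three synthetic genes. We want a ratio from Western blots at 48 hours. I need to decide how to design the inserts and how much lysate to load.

Everything I build will inherit its sequence from those accessions, so I'm treating somebody's measurement as a specification. Measurements can be wrong. Nearby insertions can shift a reading frame and then restore it, leaving a short garbled stretch in an otherwise convincing protein. Sequencing my plasmid would merely confirm that the stretch had been copied.

The rarely resequenced rhesus genome is the weak point here. Taken as it stands, it would push my ratio well towards Epstein-Barr gH, and I'd be crediting evolution with a defect in a file.

Specifically, its gH has three extra bases near codon 614, probably through misassembly. They add a residue, remove a cysteine and introduce a proline, and expression suffers severely despite the intact frame. A lost disulfide might be why, though that's untested. Heavier loading wouldn't mend the protein.

So I'll first align the RefSeq translation with the same strain's independent long-read sequence and several homologues, checking each position instead of trusting percent identity. My three genes will be Epstein-Barr gH, resequenced rhesus gH, and a rhesus control differing only in the disputed segment. I'll express each with gL, load equal total protein with serial dilutions, and normalise unsaturated signals to total protein. The ratio I report will come from the resequenced version.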